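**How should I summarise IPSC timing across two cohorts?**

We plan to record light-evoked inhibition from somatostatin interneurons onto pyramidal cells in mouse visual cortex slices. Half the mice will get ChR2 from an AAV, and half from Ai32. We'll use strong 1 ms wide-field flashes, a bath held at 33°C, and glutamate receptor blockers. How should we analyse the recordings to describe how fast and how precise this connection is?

**Best answer**

Most people would worry about temperature distorting the timing, but yours is held constant.

Notice instead that your cohorts differ in the step that triggers the response. A slower trigger adds time, but if it adds the same time on every trial, the responses move together and their scatter is unchanged.

Your trigger is ChR2 bringing axons to threshold. In the dopamine axon input to striatal projection neurons, reporter mice can respond later with no detectable extra jitter, probably because lower expression fires axons late but reliably. If cortex behaves likewise, pooling would give a latency that describes neither cohort, and the spread between cells could be misread as imprecision.

So provisionally expect later but similarly precise currents with Ai32, and check this, since yours is a different pathway. Match the light power, and measure from flash onset to current onset on every sweep. Give each cell a mean for latency and a standard deviation for jitter. Compare each measure between cohorts with a Mann–Whitney test and a confidence interval, and report latency separately for each route.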